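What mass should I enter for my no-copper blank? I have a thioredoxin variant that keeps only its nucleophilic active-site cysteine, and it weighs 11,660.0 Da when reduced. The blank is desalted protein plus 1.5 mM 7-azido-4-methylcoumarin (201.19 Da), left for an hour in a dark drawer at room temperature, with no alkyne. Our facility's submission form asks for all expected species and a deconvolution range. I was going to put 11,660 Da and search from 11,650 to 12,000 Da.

Best answer: Enter three masses, and lower your range to start at 11,500 Da. Millimolar aryl azide can modify a reactive cysteine within an hour, with no click reaction involved. Besides the parent, list the sulfenamide, which forms with nitrogen loss: 11,660.0 + 201.19 − 28.01 = 11,833.2 Da. Also list sulfur loss (−32.06 Da) at 11,627.9 Da, which your proposed range would hide. The precedent covers just one protein and one azide, so your yields are unknown. Submit solvent-only and thiol-blocked samples too, where neither product should appear.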